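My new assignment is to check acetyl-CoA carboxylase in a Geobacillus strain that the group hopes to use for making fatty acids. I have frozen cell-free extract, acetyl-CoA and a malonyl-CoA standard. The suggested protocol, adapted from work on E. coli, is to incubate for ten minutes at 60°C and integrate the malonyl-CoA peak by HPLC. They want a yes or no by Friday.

Will malonyl-CoA last in that mixture? If it hydrolyzes with a one-minute half-life, I'd see only about a seventh of what was made. The rest would be malonate, invisible at 260 nm, with no fatty acid synthesis needed to explain the loss. So I'll go after labeled malonate first.

My mix will be 1 mM acetyl-CoA, 40 mM NaH¹³CO₃ and 5 mM each of ATP, MgCl₂ and dithioerythritol in 100 mM Tris, pH 7.8. I'll stop aliquots at 0, 5 and 10 minutes and dry them with nitrogen, since hot acid could destroy malonate. They then get 30 minutes at 70°C in equal parts MTBSTFA and dry acetonitrile.

For GC-MS, I calculate [M−57]⁺ at m/z 275, or 276 with label. Unlabeled malonate will supply the retention time and natural M+1 correction. A growing excess that needs ATP and acetyl-CoA earns a qualitative yes.

I'm extrapolating from methylmalonyl-CoA, so I'll also spike my standard into extract at 60°C. If it survives, HPLC will do. If it goes without leaving malonate, I'll search downstream.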